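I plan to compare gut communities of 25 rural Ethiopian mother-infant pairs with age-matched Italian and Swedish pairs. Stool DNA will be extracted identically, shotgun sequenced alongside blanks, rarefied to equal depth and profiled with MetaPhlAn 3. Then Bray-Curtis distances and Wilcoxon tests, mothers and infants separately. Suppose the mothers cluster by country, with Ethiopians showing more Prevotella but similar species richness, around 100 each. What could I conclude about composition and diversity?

I could conclude that the mothers differ in composition among catalogued species, with more Prevotella in Ethiopians, but not that their true richness is similar.

Could unrecognised species change the comparison? MetaPhlAn 3 detects only species with reference markers, and these cover European guts much better than rural African ones. The undercount therefore falls mainly on the Ethiopians, so equal counts could conceal substantially greater richness. Identical extraction and rarefaction cannot correct that. Country clustering and the direction of the Prevotella difference should hold, although percentages describe only the recognised fraction.

Before comparing diversity, I'll check unclassified fractions by country and reprofile with MetaPhlAn 4, ideally adding genomes assembled from these samples.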